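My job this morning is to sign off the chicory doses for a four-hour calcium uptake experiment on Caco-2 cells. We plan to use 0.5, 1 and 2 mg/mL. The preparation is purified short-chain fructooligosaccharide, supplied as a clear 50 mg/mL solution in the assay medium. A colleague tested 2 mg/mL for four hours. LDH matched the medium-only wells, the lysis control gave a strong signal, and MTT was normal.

I am being asked to let the highest dose speak for two lower ones, so I need exposure to fall as the dose falls. I would doubt that with a crude plant extract going from ethanol into water. Its hydrophobic constituents may come out of solution at high concentrations, and a reassuring LDH value there can conceal damage further down.

These are purified sugars, already dissolved in the same medium at twenty-five times our highest dose. Dilution involves no change of solvent, and there is no hydrophobic fraction to precipitate. The cells given 2 mg/mL really did get the greatest exposure.

I'll therefore do the ordinary calculation, 100 × (treated − medium control) / (lysis − medium control). With treated and control wells matching, release is about zero, comfortably under our 10% limit. MTT agrees, and the test lasted as long as the planned experiment.

I'm signing off all three doses for four hours. The record will say that 2 mg/mL was measured and that tolerance of the lower two was inferred.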